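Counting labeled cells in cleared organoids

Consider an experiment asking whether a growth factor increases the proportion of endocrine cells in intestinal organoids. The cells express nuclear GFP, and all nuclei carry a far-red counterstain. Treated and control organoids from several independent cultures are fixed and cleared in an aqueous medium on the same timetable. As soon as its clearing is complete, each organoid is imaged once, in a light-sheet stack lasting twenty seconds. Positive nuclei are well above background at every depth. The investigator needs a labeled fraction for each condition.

The first consideration is how long the fluorescence has to last. When cleared tissue is scanned for days or over many passes, GFP fades with time and light, and cells recorded late may be missed. Such work benefits from 1% EDTP (Quadrol) in the matching solution, mounting gel and bath. These organoids, however, are each recorded once, within seconds, at the same stage of preparation. None waits longer or accumulates more exposure than another, so the standard medium and counting procedure are appropriate.

Use identical acquisition settings for both conditions. Segment nuclei in three dimensions from the counterstain, and measure background-subtracted GFP within each nucleus. Set a single positivity threshold using reporter-negative organoids prepared in the same way, and inspect a sample of the segmentations with the treatment labels hidden.

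For each organoid, divide the number of positive nuclei by the total number of nuclei. Average these fractions within each culture and condition, then compare treated with control values, using independent cultures as the replicates.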